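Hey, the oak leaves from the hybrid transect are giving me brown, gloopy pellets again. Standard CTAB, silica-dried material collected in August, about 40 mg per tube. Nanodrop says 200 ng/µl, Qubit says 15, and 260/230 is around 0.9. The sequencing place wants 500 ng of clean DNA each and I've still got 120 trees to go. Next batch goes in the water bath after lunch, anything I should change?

Yes, add a sorbitol wash before lysis and drop to about 20 mg of leaf. The gloop is most likely polysaccharide and the brown is oxidised tannin, both abundant in August oak. Trust the Qubit, as the Nanodrop is also reading contaminants and RNA.

For this afternoon:

- Grind to a fine powder, leaving out the midribs. Mix with 1 to 1.5 ml of cold wash (0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and 1% fresh mercaptoethanol, in the hood). Spin at about 5,000 g for five minutes, discard the liquid, and repeat if it is still viscous or dark.
- Lyse in 800 µl of CTAB with 2% PVP-40 and 1 to 2% fresh mercaptoethanol, at 65 °C for 30 to 45 minutes.
- Extract twice with chloroform:isoamyl alcohol, staying well clear of the interface. Between extractions, treat with RNase A for 15 to 30 minutes at 37 °C.
- Add half a volume of 5 M NaCl to keep polysaccharides dissolved, then 0.7 combined volumes of room temperature isopropanol. Spin after ten minutes, since a long, cold precipitation brings down more gunk.
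- Wash twice in 70% ethanol and dissolve in 50 µl of low-EDTA TE.

If you have no sorbitol, go ahead with less tissue, the PVP and the high-salt precipitation, which should still help.

Try eight trees first, including a couple that failed. You want pale pellets, 260/230 approaching 1.8 or better, and Nanodrop within about twofold of Qubit. If they are still dirty, follow with a magnetic bead cleanup, diluting viscous samples first, or an inhibitor removal column if the colour persists.

Keep the old extracts, too. At 15 ng/µl, 50 µl holds 750 ng, so a cleanup might get some over the line without starting again.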